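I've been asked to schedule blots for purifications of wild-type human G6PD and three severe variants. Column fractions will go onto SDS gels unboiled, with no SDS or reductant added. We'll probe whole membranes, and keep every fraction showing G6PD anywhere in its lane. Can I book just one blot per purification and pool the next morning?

I'll be judging samples by presence, which overstates success whenever they also have to work. Old A549 lung cultures carry a surfactant marker, after all, while secreting poorly.

The equivalent here would be admiring a strong dimer. Functional G6PD mostly dissociates on these gels, and severe variants can linger as slow, faulty dimer. Experience varies between labs, so to grade quality I'd need separate band fractions, checked against activity.

But I'm only locating protein. My variants may well shift from monomer to slow dimer, and either band sends that fraction into the pool. No shift can change my decision. I'll book one blot each, score lanes as positive or empty, and pool the next morning.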